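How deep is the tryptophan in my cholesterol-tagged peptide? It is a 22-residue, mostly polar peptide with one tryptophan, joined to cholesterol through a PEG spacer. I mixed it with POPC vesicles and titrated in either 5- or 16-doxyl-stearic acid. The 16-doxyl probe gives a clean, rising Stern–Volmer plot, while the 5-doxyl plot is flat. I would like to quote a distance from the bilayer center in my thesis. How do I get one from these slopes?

Assigning the residue to the stronger quencher's depth could put it 1–2 nm too deep. Buried tryptophans usually respond to both probes. Your pattern can come from a surface residue, probably because the mobile 16-doxyl group snorkels up to the interface, so it yields no distance.

Measure water exposure instead. Titrate acrylamide with and without vesicles, exciting at 290 nm, and fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial cuts Ksv sharply, whereas a surface residue may keep roughly 60% or more. Include untagged peptide, since modest drops occur without binding.

Next, compare emission spectra. Burial usually makes emission bluer and brighter, while a peak near 350 nm favors exposure. Because free peptide also looks exposed, confirm binding through the 455/525 nm excitation ratio of vesicles labeled with di-8-ANEPPS, read at 670 nm.

If the peptide binds and stays accessible, report tryptophan at or just above the headgroups. Snorkeling is inferred and does not fully explain your flat plot, so check that the 5-doxyl probe incorporated.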